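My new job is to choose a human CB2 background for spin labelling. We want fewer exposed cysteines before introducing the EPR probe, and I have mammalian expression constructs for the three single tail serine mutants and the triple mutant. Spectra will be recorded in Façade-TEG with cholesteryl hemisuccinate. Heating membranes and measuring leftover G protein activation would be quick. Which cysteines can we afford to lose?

I need that answer for purified receptor, and the quick screen would steer me wrongly. C313S, which removes the palmitoylated cysteine, looks fine in membranes but is strongly destabilized in our detergent. C320S melts about 8 °C lower in membranes, yet is nearly as stable as wild type when purified. Shortlisting would leave me with the poorer of those two.

So I'll budget five purifications, covering all four mutants and wild type. A workable test is to keep them with 10 μM CP-55,940, hold them at 42 °C, and move timed aliquots onto ice. I'll assay G protein activation and divide by each sample's starting value. Unheated activity won't settle anything, since all these tail mutants start out active.

I'll also save membranes from the same batches and match ligand, heating and assay, to see whose standing against wild type moves beyond replicate scatter. The triple mutant behaves consistently across formats, but that cannot vouch for the singles. I'll decide which cysteines to remove from the detergent curves.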